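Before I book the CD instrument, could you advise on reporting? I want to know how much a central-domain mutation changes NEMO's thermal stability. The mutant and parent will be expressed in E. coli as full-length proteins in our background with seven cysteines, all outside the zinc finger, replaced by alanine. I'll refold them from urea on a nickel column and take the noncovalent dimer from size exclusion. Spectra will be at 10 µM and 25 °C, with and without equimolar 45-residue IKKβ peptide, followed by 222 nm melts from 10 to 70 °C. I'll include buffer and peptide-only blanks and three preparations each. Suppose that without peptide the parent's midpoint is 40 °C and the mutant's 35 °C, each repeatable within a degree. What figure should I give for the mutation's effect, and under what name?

What catches my eye is that this is a noncovalent dimer, so unfolding is probably coupled to dissociation and the midpoint will depend on concentration. Could that account for your gap? Both proteins are at 10 µM, and an ordinary concentration error of 10% should move a midpoint by roughly a few tenths of a degree. That is far short of five, so it only means you should state the concentration. The seven alanine substitutions are also shared, leaving the central mutation as the difference between them.

I would give ΔTm = −5 °C, mutant minus parent, and call it the change in apparent melting temperature by CD at 222 nm. "Apparent" covers a multidomain protein whose melt need not be two-state or reversible. If your one degree is a standard deviation, the standard error of the difference is roughly 0.8 °C or less.

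You could write: "In the seven-alanine background, at 10 µM without IKKβ peptide, the mutation lowered the apparent Tm from 40 to 35 °C (three preparations each)." Add the buffer and heating rate, and go ahead and book.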